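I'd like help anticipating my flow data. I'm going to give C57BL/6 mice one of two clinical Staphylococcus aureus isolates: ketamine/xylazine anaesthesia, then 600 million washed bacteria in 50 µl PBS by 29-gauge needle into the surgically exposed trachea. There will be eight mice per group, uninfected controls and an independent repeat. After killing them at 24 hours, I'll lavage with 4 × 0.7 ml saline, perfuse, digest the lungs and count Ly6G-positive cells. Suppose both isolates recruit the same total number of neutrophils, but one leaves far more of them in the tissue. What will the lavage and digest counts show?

I picture the recruited neutrophils in two pools: those free in the airspaces, which lavage can collect, and those in the interstitium or stuck to surfaces, which remain for the digest. With equal totals, enlarging one pool must shrink the other.

Could the procedure swamp that difference? Tracheal surgery and 50 µl of PBS can cause some inflammation, but it would have to rival the response to 600 million staphylococci. I expect it to be tiny by comparison, and it is shared by both groups. Giving the uninfected controls the same surgery and PBS will show its size.

I also consider how cleanly the pools separate. Four washes leave some airspace cells behind, and perfusion leaves some neutrophils lodged in capillaries, so both contribute to the digest. That softens the contrast, but erasing a large difference would take very poor or very unequal recovery. Similar returned lavage volumes would be reassuring.

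The dose gives me some pause, since it can cause severe pneumonia and, with a virulent isolate, deaths before 24 hours. I would confirm that both isolates are tolerated and monitor closely, but nothing given suggests that one would selectively destroy the cells being counted.

I therefore expect the isolate that retains neutrophils in tissue to give lower lavage counts and higher digest counts, with the other showing the reverse and both well above uninfected controls. The summed counts should be broadly similar, though not necessarily identical, because digestion and lavage recover cells with different efficiencies. I would use counting beads and report absolute live Ly6G-positive numbers in each compartment, plus each mouse's lavage-to-digest ratio. Percentages could be high in both lavages and hide the difference, while lavage counts alone would wrongly suggest weaker recruitment.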